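How do you know that a method reached all the cells it was aimed at? In a dish given four premixed plasmids, one fluorescent marker seems to certify delivery of the set. In fact, many glowing cells fail to express at least one of the others. The reason is unknown, and only separate reporters reveal the shortfall.

In a mouse heart shortly after infarction, a reporter seems to identify the activated fibroblasts. Staining for the activation protein shows that it overlooks most of them, probably because it responds slowly. In both settings, it takes a second, independent measurement to expose incomplete coverage.

Exercise

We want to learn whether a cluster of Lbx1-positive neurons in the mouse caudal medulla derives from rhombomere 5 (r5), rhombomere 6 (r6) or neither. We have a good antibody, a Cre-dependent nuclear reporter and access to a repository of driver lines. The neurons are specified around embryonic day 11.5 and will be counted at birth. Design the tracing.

Solution

The answer "neither" would rest on missing label, which is meaningful only if the labelling is complete. Otherwise, overlooked members pass for nonmembers. A driver's catalogue description is our equivalent of the certifying marker, and unrecombined neurons are our overlooked fibroblasts. The error would run towards denying an r5/r6 origin.

Where a driver fails has to be learned by mapping. TgHoxa3-Cre, though listed for r5/r6, omits caudal r6, while MafB-Cre covers both segments fully. Make MafB-Cre the main test, and cross it, TgHoxa3-Cre and Egr2-Cre (r3 and r5) separately to the reporter. At day 11.5, measure each domain from the Egr2-Cre r5 stripe. At birth, calculate the labelled fraction of the cluster in each animal.

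Three positive drivers indicate r5. MafB-Cre plus TgHoxa3-Cre indicates rostral r6. MafB-Cre alone suggests caudal r6, unless the neurons express Cre late. Answer "neither" only when MafB-Cre is negative and its coverage is confirmed.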